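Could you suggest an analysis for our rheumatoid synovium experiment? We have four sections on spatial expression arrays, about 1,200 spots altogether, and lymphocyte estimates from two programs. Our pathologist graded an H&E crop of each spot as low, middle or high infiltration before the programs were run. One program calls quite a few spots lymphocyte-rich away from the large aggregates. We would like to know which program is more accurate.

Score both directly against the grades. Unexpected detections need a blinded recheck when the reference consists of freehand outlines, because skipped infiltrates become negatives by default. Your pathologist assessed every spot independently of the predictions, so that gap does not exist here.

Decide which grades count as positive, calculate AUROC and average precision for each section, and compare the programs section by section. Where those outlying calls fall on spots graded low, count them as false positives. Prefer the program that does consistently better, bearing in mind that you have only four sections.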